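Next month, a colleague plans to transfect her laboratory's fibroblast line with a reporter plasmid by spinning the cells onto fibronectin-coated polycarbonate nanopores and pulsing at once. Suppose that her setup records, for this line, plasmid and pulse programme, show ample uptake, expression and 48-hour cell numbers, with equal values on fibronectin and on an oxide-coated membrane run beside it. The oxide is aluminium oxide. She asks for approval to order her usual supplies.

Her order is sound. A plan to pulse so soon after centrifugation does deserve a second look, because INS-1 beta cells handled that way receive very little plasmid on polycarbonate, whether it is bare or carries PVP or fibronectin. For those cells, the remedy is about 12 nm of alumina applied by atomic layer deposition. The same advantage is unproven in other lines, where the sensible course is to compare alumina directly with the usual membrane.

Her records already contain that comparison. It covers the cells, DNA and electrical settings that she will actually use. It also includes the outcomes that matter, namely how much plasmid enters, whether it is expressed and how many cells remain after two days. Fibronectin performs well on all three and matches the alternative. Whatever accounts for the behaviour of INS-1 cells, she has no delivery shortfall to repair, and a deposition step would only add cost and time.

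Approve the fibronectin-coated membranes and let her run the transfections as planned.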